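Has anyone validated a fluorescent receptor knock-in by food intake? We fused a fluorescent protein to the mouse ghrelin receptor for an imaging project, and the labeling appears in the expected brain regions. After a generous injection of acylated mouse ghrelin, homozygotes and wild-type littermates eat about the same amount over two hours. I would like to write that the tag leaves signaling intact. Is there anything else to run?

Run a dose that only just works. A generous injection can make mice eat as much as they are going to, even if the tag has cost the receptor tenfold in sensitivity. You have the right ligand, but so far you have mainly excluded a dead receptor.

Step ghrelin down three- to fivefold at a time in wild-type littermates until you find the least that dependably stimulates feeding. Then compare the genotypes on vehicle, that amount and about five times that amount, always at the same time of day. Correct for each mouse's baseline intake and test whether genotype interacts with dose.

Tagged mice that lag only at the small dose are less sensitive, and their response to the larger dose confirms that the pathway can work. If they miss both, check surface trafficking and try a potent synthetic agonist. If controls miss the small dose, increase it. If everyone eats maximally, decrease it before claiming equivalence.

Your tag may be harmless. Growth curves and cell potency measurements at matched expression will help you judge.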